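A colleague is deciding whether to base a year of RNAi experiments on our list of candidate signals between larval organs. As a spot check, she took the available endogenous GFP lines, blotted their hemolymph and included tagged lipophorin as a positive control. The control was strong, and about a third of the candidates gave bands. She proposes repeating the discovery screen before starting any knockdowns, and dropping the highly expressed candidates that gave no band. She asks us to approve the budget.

The budget decision should wait until we know what a correct list would look like on these blots. Tags can impair folding or secretion, processing can cut them off, and background can cover faint bands. Half or more of true circulating proteins may be missed, so confirming a third could be compatible with a very good screen. Lipophorin is too abundant to expose such losses.

1. Assemble at least five independently established hemolymph proteins, and more if stocks permit. Choose endogenous tags like the candidates' and cover their abundance, size and processing. This matters most, because easy controls would make the screen look unfairly poor.

2. Run them with the candidates using identical collection, loading and exposure. Add an untagged line for background and an intracellular GFP line for leakage.

3. Apply one rule throughout. A positive is reproducible, of the expected fusion size, absent from the untagged line and stronger than leakage. Everything else is inconclusive.

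4. Count all n controls, including blanks. If none appears, troubleshoot before going further. Otherwise, with k detected, calculate sensitivity s = k/n and the miss rate 1 − s. Give the 95% Wilson limits for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

5. For N candidates tested, compare the confirmations with N × s. If they are close, the blots give no reason to repeat the screen, though the blanks remain unvalidated. If confirmations are far fewer, check whether the controls were easier to detect before blaming the list. If the interval permits either decision, add controls.

6. Compare transcript levels of detected and undetected lines with a Mann–Whitney test. The little evidence available does not show that expression predicts detection, so keep the highly expressed blanks on the list.

7. Pursue important blanks by enrichment or tagged overexpression in the source tissue, remembering that overexpression shows only that a protein can enter circulation.

These blots would justify a new screen only if the candidates fall well below a well-matched panel.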